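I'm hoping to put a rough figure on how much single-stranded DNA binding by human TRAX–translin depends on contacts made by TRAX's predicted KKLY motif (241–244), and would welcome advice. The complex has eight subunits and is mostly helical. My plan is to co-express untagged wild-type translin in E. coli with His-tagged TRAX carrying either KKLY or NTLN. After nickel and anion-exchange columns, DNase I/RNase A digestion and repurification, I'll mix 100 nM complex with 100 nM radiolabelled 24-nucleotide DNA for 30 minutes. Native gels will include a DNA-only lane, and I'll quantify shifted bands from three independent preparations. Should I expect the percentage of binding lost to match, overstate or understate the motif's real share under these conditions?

If I imagine this giving a wrong figure despite clean DNA-only lanes and three agreeing preparations, I first suspect the mutant protein itself. Asparagine and threonine are poorer helix formers than lysine, and the tyrosine might contribute to packing. A damaged complex would lose binding reproducibly, and I would wrongly credit that loss to DNA contacts.

How likely is that? To distort a rough figure, a substantial fraction of the purified mutant would have to be defective. The leucine, the likeliest core anchor, is retained, the lysines are probably exposed, and the remaining helices and wild-type translin provide considerable support. The purification also helps, because untagged translin should survive the nickel step only by associating with TRAX, and anion exchange tends to separate aberrant species. Local distortion remains possible, but I think major damage is unlikely if translin copurifies in the usual ratio and the shifted band migrates normally. Size exclusion and circular dichroism would be useful confirmation.

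Next I wonder whether tight binding could hide a defect. If both dissociation constants were far below 100 nM, both complexes would bind nearly all the DNA their sites could hold. However, the protein is not in excess, and appreciable weakening should show. As a rough illustration with one site per complex, moving from 10 to 100 nM lowers the bound fraction from 73% to 38%. That is a true loss at these concentrations, although it isn't proportional to the affinity change. If the wild-type lane were fully shifted, I would titrate downwards.

I would therefore expect the percentage lost to roughly match the motif's contribution under your conditions. I would calculate it as 100 × (1 − mutant fraction bound/wild-type fraction bound) and report it as the binding that depends on KKLY at 100 nM of each partner, without treating it as a share of binding energy.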